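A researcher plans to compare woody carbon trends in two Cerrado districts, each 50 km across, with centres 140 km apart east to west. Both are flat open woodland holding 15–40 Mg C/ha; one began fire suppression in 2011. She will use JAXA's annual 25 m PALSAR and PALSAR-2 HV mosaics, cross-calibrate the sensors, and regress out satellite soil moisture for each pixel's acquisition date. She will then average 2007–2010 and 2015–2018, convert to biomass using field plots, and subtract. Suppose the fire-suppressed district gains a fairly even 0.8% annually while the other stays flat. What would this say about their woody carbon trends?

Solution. Start by converting the trend into the quantity measured. The period midpoints are eight years apart, so 0.8% annually amounts to about 6.6%, or 1 to 2.6 Mg C/ha. HV backscatter rises less than proportionally with biomass, which makes this roughly 0.1 to 0.2 dB, and under 0.3 dB even with a proportional response.

Next consider the ordinary obstacles. Saturation is unlikely to matter much, since L-band remains sensitive in woodland this sparse. Flat ground removes most terrain effects, and averaging over districts 50 km wide makes speckle negligible. Soil moisture could easily produce such a signal, but she has corrected for it by acquisition date, and cross-calibration should remove the average difference between sensors.

The remaining issue is how the mosaics are assembled. They consist of roughly north–south strips, about 50 to 70 km wide, acquired on different dates. Districts centred 140 km apart east to west fall in different strips, and each is covered by only one or two per year. Every strip can carry its own residual offset from calibration, mosaic balancing, or canopy wetness and leaf condition that soil moisture does not capture. Such offsets can reach a few tenths of a decibel and are shared by all the strip's pixels, so spatial averaging cannot remove them. Four years per period reduces the random part only by about half, while an overall sensor correction leaves local differences intact.

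The expected error is therefore comparable to the signal, and fire treatment is confounded with strip. The evenness of the gain offers no reassurance, because an offset would look even, whereas recovery from fire should vary with burn history and starting cover.

The result would not establish that the districts' woody carbon trends differ. Real growth at that rate is plausible, but it very probably cannot be separated from strip error in this comparison. She should report it as unresolved unless the gain persists against similar, still-burning woodland within the same strips and acquisition dates.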